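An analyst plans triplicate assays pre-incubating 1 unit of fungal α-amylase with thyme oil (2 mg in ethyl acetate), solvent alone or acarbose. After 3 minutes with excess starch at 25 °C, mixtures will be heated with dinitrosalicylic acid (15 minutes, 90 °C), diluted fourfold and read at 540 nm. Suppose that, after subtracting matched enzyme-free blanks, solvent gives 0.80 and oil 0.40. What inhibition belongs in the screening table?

The colour at 540 nm comes from dinitrosalicylic acid reduced by the sugar ends that amylase exposes, so I need to know whether half the colour means half the product. The response can fall short at very low sugar levels and flatten at high absorbance, but 0.40 and 0.80 are in the ordinary working range. If I allow a rough offset of 0.05 for sugar lost to oxidation, the comparison becomes 0.45 against 0.85, or 47% inhibition instead of 50%. That would not change a screening result. Three minutes with excess starch should also keep product formation close to the initial rate.

Could the oil produce this reading without inhibiting anything? Its own colour, reducing constituents or droplets would add absorbance, and the matched enzyme-free blank subtracts those along with the starch background. To mimic inhibition, the oil would have to suppress half of the sugar-dependent colour. The reagent is in large excess and strongly alkaline, and 2 mg of oil has no plausible way to exhaust or neutralise it. With an inactive oil, I would expect a corrected reading near 0.80.

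Ethyl acetate might itself slow the enzyme, but it is also in the solvent control, whose 0.80 shows that plenty of activity survives. Using that control as the denominator gives me the additional effect of the oil.

I would enter 50% inhibition, calculated as 100 × (0.80 − 0.40)/0.80, with the triplicate spread and the acarbose result alongside. I would label it as 2 mg thyme oil per assay against 1 unit of fungal α-amylase, relative to the solvent control, and give the reaction volume so that the concentration is clear.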